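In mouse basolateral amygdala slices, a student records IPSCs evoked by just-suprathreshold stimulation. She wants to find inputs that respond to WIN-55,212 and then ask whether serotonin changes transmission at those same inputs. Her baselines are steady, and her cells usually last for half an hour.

**What would most people try first?** They would apply WIN until suppression levels off, but such long exposures reverse poorly and would contaminate the serotonin test.

**What should she do instead?** Partial suppression identifies the input. She should give 1 µM for 2 minutes, perfusing submerged 300 µm slices at 10-12 ml/min and 32 °C, then wash for approximately 5 minutes without antagonist.

**When can serotonin follow?** It can follow once mean amplitude stably regains baseline. The scant evidence concerns rat hippocampus, so she should first confirm recovery in amygdala pilots.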